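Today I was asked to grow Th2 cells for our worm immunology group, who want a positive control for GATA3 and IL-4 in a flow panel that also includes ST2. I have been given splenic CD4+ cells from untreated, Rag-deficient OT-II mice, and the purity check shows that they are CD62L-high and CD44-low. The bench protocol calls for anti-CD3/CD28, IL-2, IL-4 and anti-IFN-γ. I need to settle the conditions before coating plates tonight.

Is there any reason to skip the coating? There would be if a helminth infection had already primed these cells and I wanted ST2+ tissue-resident-like Th2 cells. Then IL-2 plus IL-33 would suffice, and anti-CD3/CD28 would cut my yield. But mine are naive cells from untreated mice. They need T cell receptor stimulation to differentiate and would barely respond to those two cytokines. I will coat with anti-CD3, add anti-CD28, IL-2, IL-4 and anti-IFN-γ as written, and stain for GATA3 and IL-4 after restimulation around day five.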